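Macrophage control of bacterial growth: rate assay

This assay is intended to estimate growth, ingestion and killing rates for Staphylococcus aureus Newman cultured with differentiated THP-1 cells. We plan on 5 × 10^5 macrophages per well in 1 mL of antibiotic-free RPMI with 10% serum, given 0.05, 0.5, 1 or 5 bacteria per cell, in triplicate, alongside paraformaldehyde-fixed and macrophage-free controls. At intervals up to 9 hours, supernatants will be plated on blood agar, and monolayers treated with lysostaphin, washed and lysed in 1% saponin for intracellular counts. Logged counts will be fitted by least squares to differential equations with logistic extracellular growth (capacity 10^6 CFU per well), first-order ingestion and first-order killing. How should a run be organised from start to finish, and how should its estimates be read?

Your inocula work out to 2.5 × 10^4, 2.5 × 10^5, 5 × 10^5 and 2.5 × 10^6 CFU, so the highest already exceeds the proposed capacity. The model must predict a decline there even without macrophages, whereas Newman in this medium will probably reach roughly 10^7 to 10^8 CFU or more. The exact shape of logistic slowing matters little beside a ceiling that is tenfold to a hundredfold too low, which would distort all three fitted rates.

Plate counts and first-order kinetics also assume separate, well-mixed organisms and a constant phagocyte population. Staphylococci cluster and adhere, and attached extracellular bacteria will be missed in the supernatant and then destroyed by lysostaphin, mimicking ingestion and killing. Your fixed-cell wells will show roughly how large that loss is. Newman can also kill THP-1 cells, probably substantially at high doses and late times, so falling intracellular counts may reflect leaky or detached macrophages.

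Estimate capacity from macrophage-free growth curves before fitting anything else. Then infect rested, antibiotic-free cells with washed, dispersed bacteria, plate the inoculum, and harvest separate wells at about 0, 0.5, 1, 2, 4, 6 and 9 hours. Disperse samples before plating, wash out lysostaphin thoroughly before saponin, and include parallel wells for whole-well CFU and macrophage viability. Fit both compartments jointly, using only times when the monolayer is intact, and add an attached compartment if the counts do not balance. Read ingestion as apparent uptake and killing as net intracellular loss after replication. Estimates obtained with capacity fixed at 10^6 would not be reliable.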